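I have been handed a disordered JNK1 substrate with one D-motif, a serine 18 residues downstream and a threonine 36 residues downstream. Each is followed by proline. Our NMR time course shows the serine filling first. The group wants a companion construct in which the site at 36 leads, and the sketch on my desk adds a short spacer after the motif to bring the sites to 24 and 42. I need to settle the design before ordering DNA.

What would the spacer change? Probably little. Between about 13 and 43 residues downstream, JNK1 responds weakly to distance. My near site most likely leads because serine reacts faster than threonine, with some contribution from its flanks. Moving it upstream of the motif would slow it, but it might never finish.

So I will keep both positions, match the flanks, and make two versions that differ only by exchanging the acceptors. Matching matters because a favourable flank can put threonine ahead of serine. If the order refuses to flip, I will move each acceptor together with its original flanks.

I need single alanine mutants to assign the peaks and to see whether either site depends on the other. Then I will fit p(t) = 1 − exp(−kt), confirm that both sites approach completion, and calculate r = k_fast/k_slow for each version.

This reasoning rests mostly on one scaffold, and other labs report mixed results. I will count the reversal as real only once my own replicate curves show it.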